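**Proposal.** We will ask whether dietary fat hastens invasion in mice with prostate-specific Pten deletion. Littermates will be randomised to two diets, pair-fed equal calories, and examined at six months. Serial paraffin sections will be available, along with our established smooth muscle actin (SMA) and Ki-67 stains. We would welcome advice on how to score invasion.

**Review.** Most panels would query unequal energy intake, but pair-feeding answers that. My concern is that your endpoint comes last in a chain, and tissue can start along a chain without finishing it. Wounded Hydra of one strain switch on the genes associated with making extra heads, yet grow none, possibly because of stronger inhibition. Sheath loss may be a similarly incomplete start, so a diet that merely thins muscle could appear to promote carcinoma.

In MYC-driven prostate, pre-invasive cribriform lesions often have almost no SMA but still have basal cells. The microinvasion arising from them is less atypical than intraepithelial neoplasia, so striking nucleoli shouldn't be required. Neither pattern can be assumed for Pten. Please score a pilot with and without keratin 5 or p63 to estimate overcalling, then fix your rules. In MYC mice, "unequivocal carcinoma" means infiltrating glands with no basal staining on two levels, but Pten-deleted tumour cells can themselves express keratin 5 or p63, so have a pathologist validate that rule before adopting it.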